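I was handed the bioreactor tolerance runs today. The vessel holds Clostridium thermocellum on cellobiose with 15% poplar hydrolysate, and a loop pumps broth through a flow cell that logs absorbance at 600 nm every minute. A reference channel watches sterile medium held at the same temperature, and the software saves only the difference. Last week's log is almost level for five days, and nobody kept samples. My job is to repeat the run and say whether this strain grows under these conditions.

I should pull samples throughout the run and subtract each one's own supernatant reading from its whole-broth reading. The reference channel follows what heat and time do to sterile medium, but it cannot see what cells do to the color. This species, whether wild type or tolerant, can lighten poplar hydrolysate until the difference goes negative. Last week's level line could therefore be either no growth or a little growth balanced by fading. Logging every minute does nothing to separate them.

My procedure will be as follows.

1. I will read sterile medium against water first. The cells cannot remove more absorbance than the medium has, so this caps the possible error.
2. I will start a hydrolysate-free bottle from the same inoculum to confirm that it is healthy.
3. I will draw replicate samples just after inoculation and twice daily, mix them, and read them against water on the bench instrument.
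4. I will centrifuge them and read the clear supernatants without delay, keeping the cuvette and dilution the same. Whole broth minus supernatant gives cell OD. I won't subtract bench values from the log, because the optics differ.
5. I will put the reference medium through both readings too. A drop on spinning points to precipitate, and its supernatant minus the reactor's supernatant estimates the bias.
6. I will call it growth if cell OD climbs by more than replicate noise, and assay washed-pellet protein if it is flat or marginal. Sugar use and products will count as supporting evidence, measured from time zero because the liquor already contains sugars and acetate.

The evidence for fading is only qualitative, and the subtraction is untested on our broth, so I want protein values at a few points regardless. Lags can last around 200 hours, so I will book the reactor for longer and state the duration with any negative. Last week's run goes down as unresolved.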